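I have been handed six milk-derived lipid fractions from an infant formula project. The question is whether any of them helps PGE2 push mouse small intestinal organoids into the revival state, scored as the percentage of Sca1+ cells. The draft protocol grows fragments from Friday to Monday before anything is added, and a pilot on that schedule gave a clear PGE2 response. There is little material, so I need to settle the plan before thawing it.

That weekend worries me. Spontaneous YAP activity lasts about 72 hours, so a lipid that merely prolongs it could look inert by Monday. The pilot offers no reassurance, since PGE2 still works afterward. I'll plate Monday, add fractions Tuesday, refresh with or without PGE2 Wednesday, and harvest Thursday. With age-matched wells, I'll score (combination − PGE2) − (fraction − vehicle), including 500 µM melatonin to show that potentiation is detectable. Whether these lipids need early dosing is unknown, so any leftovers go toward an equally long Day 3 exposure.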